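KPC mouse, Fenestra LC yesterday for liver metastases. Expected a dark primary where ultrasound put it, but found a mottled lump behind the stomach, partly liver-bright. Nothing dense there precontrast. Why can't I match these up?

The mottled lump is most likely your primary. Although Fenestra LC is a liver agent, it accumulates slowly in KPC tumours despite their poor perfusion, so by the next day some patches can be as bright as liver. Include the dim parts when you contour it. The clear precontrast scan argues against calcification or dense food.

The other possibilities are bowel, since the agent is excreted in bile, and spleen or the caudate liver lobe pressed against the tumour, since both take it up. Follow the bright patches through all three planes. Bowel continues as a tube, often with gas specks, whereas liver or spleen joins its parent organ. A separate solid mass is your candidate primary, though enhancement may not distinguish it from adjacent diseased pancreas.

Probe pressure, posture and stomach filling can move the pancreas by several millimetres, so match the scans by the left kidney, spleen and tumour size.

Next time, do the ultrasound in the same position under the same anaesthetic. If the primary is still unclear, dilute intraperitoneal iohexol can outline it, protocol permitting. Give that after the liver scan so that it doesn't confuse your reading of surface metastases.

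At endpoint, confirm uptake by scanning the excised tumour beside liver, spleen and kidney. Whether metastases also enhance is uncertain, so check your liver counts against histology.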